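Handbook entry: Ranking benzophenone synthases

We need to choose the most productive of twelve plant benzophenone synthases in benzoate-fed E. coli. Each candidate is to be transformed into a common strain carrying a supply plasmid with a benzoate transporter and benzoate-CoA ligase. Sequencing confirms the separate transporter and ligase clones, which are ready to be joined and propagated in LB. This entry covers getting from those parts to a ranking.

1. Drop the separate supply plasmid, because it may be unclonable. Leaky expression and trace benzoates in yeast extract can apparently trap the small CoA pool as benzoyl-CoA, which E. coli cannot metabolize.
2. Join each synthase to the ligase first, and add the transporter last. The synthase releases CoA using the host's malonyl-CoA. Even a slow one may match the trace flux, making the larger plasmid easier to obtain.
3. Record unrecoverable candidates as untested. An inactive synthase would offer no protection, but assemblies also fail for ordinary reasons.
4. Sequence each plasmid and assay benzoyl-CoA formation. Check uptake by comparing growth with a transporter-free control across benzoate concentrations, with and without inducer. Losing either function could relieve toxicity and make a good synthase look poor.
5. Rank product titers only among verified strains, so that a broken supply does not decide the winner.

The cloning evidence is qualitative, and CoA depletion is inferred. To test the explanation, compare recovery of the two-gene plasmid on defined and rich media.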